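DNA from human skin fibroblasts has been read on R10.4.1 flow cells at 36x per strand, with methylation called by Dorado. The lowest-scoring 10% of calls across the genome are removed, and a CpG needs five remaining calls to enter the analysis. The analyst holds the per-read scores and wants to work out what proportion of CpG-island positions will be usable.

Let site i have Nᵢ calls, each failing with probability qᵢ. Its passing count is Vᵢ ~ Binomial(Nᵢ, 1 − qᵢ).

Setting every qᵢ to 0.1 predicts negligible loss. However, the cutoff fixes only the average. Where qᵢ is 0.95, 36 calls leave about two. Such difficult sites, seemingly mostly unmethylated, can cost islands around a tenth of their positions.

Mean depth therefore cannot determine dropout. Within each context, including islands, promoters and GC bins, calculate

dropout = count(Nᵢ ≥ 5 and Vᵢ < 5) / all sites.

Subtract this and the fraction with Nᵢ < 5 from one. Trust your count over the thinly supported tenth.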